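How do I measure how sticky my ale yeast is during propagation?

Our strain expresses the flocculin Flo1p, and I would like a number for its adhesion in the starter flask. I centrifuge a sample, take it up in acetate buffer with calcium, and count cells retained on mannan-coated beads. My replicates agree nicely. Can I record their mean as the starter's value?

Transferring cells into buffer is routine, but flocculins can respond to force, so your preparation may reproducibly raise binding. For the adhesin Als5p, one spin and gentle resuspension can add about two-thirds. Your strain needs its own check.

Grow the starter in buffered medium containing enough calcium, pipette it slowly onto the beads, and mix at a fixed speed for no more than ten minutes. Record that value. Alongside it, test cells pelleted and resuspended in their own medium. Keep your buffer transfer only if these match the unspun cells within the precision you need.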